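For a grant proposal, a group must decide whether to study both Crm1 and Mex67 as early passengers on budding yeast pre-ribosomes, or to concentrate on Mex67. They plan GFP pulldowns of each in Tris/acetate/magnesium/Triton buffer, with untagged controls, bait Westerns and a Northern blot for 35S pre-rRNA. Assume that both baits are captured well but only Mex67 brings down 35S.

Would this justify dropping Crm1?

No. In this buffer, Crm1 can come down without even its established cargo RNAs, 20S and 27S, so probe for those.

What if they are missing too?

Repeat with split extracts at similar bait recovery, trying the complete phosphate/NaCl buffer with EDTA, fluoride, vanadate, protease inhibitors and 0.2% NP-40. There Crm1 captures 35S, 27S and 20S, needing no added Ran.

Which data should guide the proposal?

Use the original pulldown if it enriches both cargoes over untagged, or the phosphate pulldown if only it does. If neither does, keep Crm1 under consideration.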